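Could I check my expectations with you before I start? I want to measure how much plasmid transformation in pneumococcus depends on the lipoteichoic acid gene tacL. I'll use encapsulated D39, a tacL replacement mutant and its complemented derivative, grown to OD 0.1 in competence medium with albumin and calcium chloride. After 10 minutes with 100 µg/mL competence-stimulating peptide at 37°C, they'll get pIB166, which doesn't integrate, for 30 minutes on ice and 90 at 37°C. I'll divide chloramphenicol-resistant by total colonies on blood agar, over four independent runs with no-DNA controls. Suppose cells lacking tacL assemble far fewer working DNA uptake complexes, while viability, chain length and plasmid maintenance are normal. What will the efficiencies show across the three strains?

The peptide switches on competence through ComD and ComE, and the cells then build machinery that binds DNA, cuts it and imports single strands. A plasmid that doesn't integrate has to be rebuilt from overlapping pieces, usually from two entry events, so establishing it is inefficient and depends heavily on uptake. Fewer working complexes should therefore mean far fewer transformants.

I did pause at 100 µg/mL peptide, since that is roughly a thousand times the usual dose, and it's worth checking whether you meant ng/mL. But either amount should saturate the receptor, all three strains get the same dose, and extra signal won't repair a defect in assembling the machinery. The capsule lowers transformation somewhat, but D39 transforms well enough with added peptide. With viability, chain length and plasmid maintenance normal, your colony ratios are comparable, and 90 minutes at 37°C gives reasonable time for resistance to be expressed.

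So I'd expect D39 to give a low but measurable efficiency, the tacL mutant to fall well below it, and the complemented strain to return to about the wild-type level. The no-DNA plates should be essentially empty. I can't predict the fold drop, and if the mutant gives no colonies, report it as below your detection limit. That pattern across your four runs would show that efficient plasmid transformation depends on tacL.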